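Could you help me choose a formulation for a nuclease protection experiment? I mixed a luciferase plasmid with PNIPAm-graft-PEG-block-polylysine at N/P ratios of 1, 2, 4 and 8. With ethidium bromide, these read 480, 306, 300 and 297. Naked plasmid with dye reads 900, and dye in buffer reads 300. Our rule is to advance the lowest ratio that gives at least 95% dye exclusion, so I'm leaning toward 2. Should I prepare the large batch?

Hold off on the batch, because these readings cannot yet tell you which ratio passes. This kind of copolymer can reduce ethidium fluorescence by roughly 25% with no DNA present, putting the real background below your 300.

At N/P 2, subtracting 300 gives 99% exclusion. If the background were actually 225, exclusion would be about 86%, and the formulation would fail your rule. The 25% estimate rests on little evidence, so base the decision on your own measurement.

1. Repeat the series, giving each ratio a DNA-free partner well with identical polymer concentration, dye, buffer, incubation and heating.
2. Read the polyplexes (S), their partners (P), naked plasmid with dye (D) and dye alone (B) on one plate.
3. Calculate residual fluorescence as 100 × (S − P)/(D − B), and subtract it from 100 to obtain exclusion.
4. Check that the corrected curve levels off, and advance the lowest ratio that passes, if any does.

Confirm binding on a retardation gel before scaling up. The correction is approximate, since bound and free polymer may quench differently.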